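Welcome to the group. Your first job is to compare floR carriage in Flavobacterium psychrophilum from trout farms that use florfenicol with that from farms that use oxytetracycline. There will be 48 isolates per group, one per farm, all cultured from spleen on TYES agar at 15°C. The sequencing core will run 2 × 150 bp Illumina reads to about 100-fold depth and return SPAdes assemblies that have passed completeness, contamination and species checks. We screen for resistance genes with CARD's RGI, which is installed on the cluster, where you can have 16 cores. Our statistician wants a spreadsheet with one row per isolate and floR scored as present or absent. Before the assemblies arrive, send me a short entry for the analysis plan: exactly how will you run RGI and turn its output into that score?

My first instinct is to run RGI with its defaults and score any floR line as present. Could the assemblies make that misleading? At 100-fold depth, with contamination and species already checked, a gene of about 1.2 kb should usually assemble and belong to the isolate. Repeats around a mobile element may obscure its location, but I only need presence.

The reporting threshold worries me more. By default RGI returns only Perfect and Strict hits, using bit score cutoffs around curated references. The classic floR sequences come from Proteobacteria, and Flavobacterium is distant from them. A divergent FloR could fall below the cutoff and never appear. I don't know that these isolates carry one, but if they do, false absences could erase a real difference between the farm groups. Keeping Loose hits costs almost nothing.

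I can't count every Loose hit, though, because FloR belongs to a large transporter family and unrelated pumps will match weakly. Nudging doesn't solve this, since it only promotes nearly identical matches. I need a rule that separates FloR from its relatives, applied without knowing farm treatment. I'm confident in that approach, although the coverage cutoff is my own judgement.

My entry will read as follows. Each assembly will be run with rgi main in contig mode, using BLAST, 16 threads and the include_loose option, with nudging off and RGI and CARD versions fixed. Hits to floR or related phenicol exporters will be collected from all tiers under coded isolate names. An isolate scores present if it has a Perfect or Strict floR hit covering at least 80% of the reference, or another hit of that coverage whose protein groups with known FloR sequences in a tree that includes CmlA and other Bcr/CflA transporters. All other isolates score absent.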